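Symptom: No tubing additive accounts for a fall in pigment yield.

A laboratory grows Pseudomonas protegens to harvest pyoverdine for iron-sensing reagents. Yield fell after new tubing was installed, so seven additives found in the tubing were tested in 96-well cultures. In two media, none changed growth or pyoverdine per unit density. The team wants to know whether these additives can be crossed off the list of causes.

Action: Retest all seven additives in Erlenmeyer flasks that are only one-tenth full, such as 10 mL in 100 mL, shaking at about 180 rpm. Use a medium from the screen and the highest screened concentrations that spared growth.

Reason: Cultures in wells may be too short of oxygen to produce fully, even without an additive. A compound can therefore appear inert there yet remove a quarter or more of the yield in flasks. Changing the medium leaves that possibility untested.

Comparison: Inoculate parallel plates, keeping starter cultures, medium, solvent and temperature the same. Provide solvent controls and at least three biological replicates per format. At matching growth phases, calculate (supernatant A405 − additive-only blank)/OD600. Divide each treated value by its own format's control and attach a confidence interval.

Decision: A drop confined to flasks keeps that additive under suspicion. Record both results and follow up with a flask dose series. Intervals excluding an important loss in both formats clear it for those conditions.

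Limit: Evidence across species is lacking, and a difference could reflect mixing, dispersal or sorption to plastic as well as aeration.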